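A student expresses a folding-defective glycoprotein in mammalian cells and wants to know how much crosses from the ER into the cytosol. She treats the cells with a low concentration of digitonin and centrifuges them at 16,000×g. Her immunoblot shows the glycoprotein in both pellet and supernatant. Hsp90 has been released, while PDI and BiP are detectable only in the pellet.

**1. What does her supernatant band establish?**

It gives an upper bound on extracted free glycoprotein. The chaperone controls argue against ER rupture, but small ER-to-Golgi carriers contain little of either chaperone and remain suspended at this speed. Their cargo looks cytosolic without ever crossing a membrane.

**2. How can she distinguish free from enclosed protein?**

Above all, she should recentrifuge at 100,000×g for 30 minutes at 4°C and confirm that ERGIC-53 leaves the supernatant. She should also expose both supernatants to trypsin (initially 0.3 mg/ml, one hour, 4°C), with and without Triton X-100. Free protein is digested in either tube, whereas vesicle cargo sediments and is digested only with detergent. Anything from a little to all of the band may be enclosed. The evidence is too sparse to predict which.

**3. What should she report?**

She should report S / (S + P1 + P2), where S is the final supernatant and P1 and P2 are the pellets, corrected for cell equivalents. This omits sedimenting cytosolic protein. Calling it retrotranslocation also requires evidence of ER entry, such as glycans added and then removed.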